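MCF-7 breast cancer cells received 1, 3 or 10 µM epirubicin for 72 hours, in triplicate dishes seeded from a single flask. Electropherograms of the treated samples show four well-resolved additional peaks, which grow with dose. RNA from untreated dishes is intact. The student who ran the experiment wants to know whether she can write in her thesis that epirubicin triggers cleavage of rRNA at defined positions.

Start from what the instrument records, which is the amount of RNA at each length. Breaks at many positions yield many lengths and hence a smear. This is what chemotherapy typically produces in clean cells. Four sharp peaks mean that a few lengths have accumulated, but they do not reveal why.

Next, list the possible causes. The cells might cut selectively, as they can during apoptosis. Alternatively, Mycoplasma might have altered their response, since infection can replace diffuse fragments with discrete ones. How widely that occurs is uncertain.

Now compare predictions. Both explanations allow intact untreated RNA and peaks that grow with dose. Both predict matching triplicates, because the dishes came from one flask. Her data therefore cannot separate them.

The explanations differ in whether the peaks require infection, and the procedure follows from that. She should test the cultures she used by Mycoplasma PCR. If they are positive, she should repeat the doses in clean or cured and retested cells, where a smear replacing the peaks would implicate infection. Only peaks found in clean cells justify pursuing cleavage at defined positions.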